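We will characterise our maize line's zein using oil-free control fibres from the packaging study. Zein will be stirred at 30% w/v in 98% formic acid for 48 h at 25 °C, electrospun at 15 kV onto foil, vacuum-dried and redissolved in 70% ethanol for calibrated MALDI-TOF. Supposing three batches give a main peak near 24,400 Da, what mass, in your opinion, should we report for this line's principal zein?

Concentrated formic acid is a reagent as well as a solvent. It esterifies serine and threonine hydroxyls, and more slowly formylates amino groups, adding 28 Da at each site. The electrospinning voltage is unlikely to alter the protein covalently, but 48 hours in 98% acid at 25 °C gives ample time for extensive formylation before spinning begins. Vacuum drying removes only free acid, and redissolving in 70% ethanol will not reliably remove the esters.

Could the shift be small enough to ignore? An α-zein has roughly 20 to 30 serines and threonines, so modifying even half would add about 300 to 400 Da, and complete reaction about 550 to 850 Da. That is well beyond calibrated MALDI-TOF error and comparable to the differences between α-zein variants, so it could lead you to the wrong protein. Three batches would agree because all received the same treatment, and leaving out the oil makes no difference to this reaction.

You should therefore not report a native mass from these fibres. The peak near 24,400 Da describes formic-acid-processed zein, and the original protein is probably several hundred daltons lighter. You cannot subtract a fixed correction without knowing the extent of modification.

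Instead, dissolve the untreated zein, or a fresh extract of the flour, in 70% ethanol with reducing agent, use a matrix solution free of formic acid, and report that mass. Running the fibres alongside will show how much the processing added.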